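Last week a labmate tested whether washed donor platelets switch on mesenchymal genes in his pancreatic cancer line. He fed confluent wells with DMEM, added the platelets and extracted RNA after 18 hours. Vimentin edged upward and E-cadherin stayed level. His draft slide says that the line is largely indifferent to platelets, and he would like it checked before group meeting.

Repeat the experiment with a range of EGTA doses, added moments before the platelets, and hold the slide until then. Ordinary DMEM exposes platelets to around 1.8 mM calcium while they are still settling. They probably activate nonspecifically on the way down, so the assay may understate what the cells can do.

Aim to bind most of that calcium with a nearly equal amount of chelator. In a final volume of 480 µL, 9.6 µL of 100 mM EGTA gives 2 mM. Bracket this with 0, 1, 1.5, 2.5 and 3.5 mM, bearing in mind that induction may collapse beyond 3 mM. Run platelet, buffer and TGF-β (20 ng/mL) wells throughout, keeping the same harvest time. Adopt whichever dose most improves platelet induction without loosening the monolayer or shifting either control.

This approach rests on sparse data, and early activation is an inference, so the zero-dose comparison is essential. The steady E-cadherin settles nothing, since it can persist even when vimentin climbs sharply.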